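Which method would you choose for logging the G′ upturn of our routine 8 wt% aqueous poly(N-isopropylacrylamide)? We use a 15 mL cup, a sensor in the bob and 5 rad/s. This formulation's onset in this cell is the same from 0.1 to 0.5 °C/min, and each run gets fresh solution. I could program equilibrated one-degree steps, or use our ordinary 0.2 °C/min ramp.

Continuous heating raises the question of whether sensor and sample stay together, since unequal delays create an error proportional to speed. Fast cup-and-bob runs can read low, plausibly from a trailing sensor, though results differ by laboratory and each setup needs checking across rates.

Your unchanging onset already supplies that check. An appreciable lag error would grow over a fivefold range of rates, and your ordinary ramp sits inside that plateau. Steps would only locate the upturn more coarsely.

Use the 0.2 °C/min ramp with no correction, and log the upturn as the pre-gel onset, which can precede both gelation and clouding.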